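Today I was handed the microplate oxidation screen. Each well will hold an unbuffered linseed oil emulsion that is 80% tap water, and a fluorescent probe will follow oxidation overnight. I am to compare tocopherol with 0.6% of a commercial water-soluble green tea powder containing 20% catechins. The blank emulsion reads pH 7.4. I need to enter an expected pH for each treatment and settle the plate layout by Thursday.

My first thought is that catechins have pKa values near 8, so the tea wells should sit around pH 6 to 7. But that describes only a fifth of what I will weigh out. Catechins keep best near or below pH 4, which gives the manufacturer a reason to blend in acid. My wells have only a little bicarbonate to resist it, so I could be two or more units too high. I need the acidity of the entire powder.

I will start by looking for acidulants, carriers and a solution pH on the specification. Next comes the concentration in the water: 6 g/kg divided by 0.80 is about 7.5 g/L. At that strength I should be prepared for a pH in the low fours. That is only a guide from one product in margarine, and added acid is a likely explanation rather than a proven one. Our brand may be milder. The oil-soluble tocopherol should hardly move the pH.

The job that settles it is simple. I will dissolve 0.75 g of our lot in 100 mL of the water we actually use and put an electrode in it.

Since tap water changes, I will also make that solution in distilled water. If it starts below pH 4.5, I will titrate up to 4.5 and express the base used in milliequivalents per litre. Whenever that exceeds the tap water's alkalinity, I should expect wells below 4.5. Otherwise, they should be higher.

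Then I will confirm on the real emulsion, separating some water and reading it with a microelectrode at room temperature beside the blank.

The layout needs an extra column of extract-free emulsion acidified to match the tea wells. Acidity changes metal solubility and catechin stability, and it may affect my probe too. Without that column, I could mistake a pH effect for antioxidant performance.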